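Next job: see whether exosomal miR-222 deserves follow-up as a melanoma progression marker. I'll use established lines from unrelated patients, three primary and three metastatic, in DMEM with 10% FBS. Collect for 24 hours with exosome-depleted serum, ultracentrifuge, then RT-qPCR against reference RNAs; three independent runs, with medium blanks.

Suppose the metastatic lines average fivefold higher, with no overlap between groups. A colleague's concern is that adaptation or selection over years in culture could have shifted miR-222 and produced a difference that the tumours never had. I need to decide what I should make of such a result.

A melanoma cell in an established line has spent years attaching to plastic, feeding on serum and being detached and diluted. Faster growers take over, and because miR-222 restrains the cell-cycle inhibitor p27, its level could plausibly shift. However, primary and metastatic cells face broadly the same pressures. To create this result, culture would have to move independent lines about fivefold apart in step with their origin. Shared selection is more likely to narrow a difference, and random drift to add scatter. Chance alone puts all three metastatic lines on top one time in twenty, which is tolerable for a screen. The groups could adapt differently, but nothing here suggests that, and it would itself imply an underlying biological difference.

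During collection, the cell spends 24 hours in depleted serum, perhaps growing slightly more slowly while continuing to release vesicles. Their membranes protect the enclosed miRNA through the wait and the spin. Residual bovine miR-222 could pellet alongside them, but it would have to supply much of the signal to matter. Both groups receive the same medium, and the blanks would reveal such a contribution.

With low blanks and stable reference RNAs, the result would justify following up exosomal miR-222 as a candidate progression marker. Culture adaptation is not excluded, but it is a less likely explanation than a difference retained from the tumours. The next step is to measure it in plasma vesicles from patients with primary and metastatic melanoma, which tests both its clinical value and the colleague's concern.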